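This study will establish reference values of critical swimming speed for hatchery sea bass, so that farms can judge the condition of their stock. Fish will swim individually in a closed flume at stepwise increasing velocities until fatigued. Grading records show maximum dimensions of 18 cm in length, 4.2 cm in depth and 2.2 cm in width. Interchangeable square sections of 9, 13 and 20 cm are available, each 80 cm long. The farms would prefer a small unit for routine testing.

The primary analysis will use only speeds from the 20 cm section. Maximum body cross-section is A = π × depth × width/4 = 7.3 cm², and a target blockage of 2% requires a side of √(A/0.02), just over 19 cm. All three sections exceed the minimum length of four body lengths.

The 9 cm section will be excluded, although its 9% blockage satisfies the traditional 10% rule. Accelerated flow and altered swimming at that level can lower results by roughly a fifth, even where the tail moves clear of the walls. Solid-blocking correction would leave most of that bias.

The 13 cm section, at 4.3%, falls below a precautionary 5% ceiling and will be evaluated for farm use. Size-matched bass will be randomised between it and the 20 cm section, with separate calibrations and identical increments and fatigue criteria. We will report the difference with its confidence interval. Agreement between the two smaller sections would not count as validation, since both could read low.

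Because these limits derive from juveniles of a different species and 5% is not established as safe, we will also inspect overhead video for repeated surging and for tail amplitude levelling off as beat frequency rises.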